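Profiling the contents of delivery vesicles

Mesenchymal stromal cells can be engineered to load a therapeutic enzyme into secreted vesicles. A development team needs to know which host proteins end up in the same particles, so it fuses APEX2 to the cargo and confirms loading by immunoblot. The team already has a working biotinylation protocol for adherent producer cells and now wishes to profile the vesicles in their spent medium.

Secreted vesicles need their own labelling reaction, performed after collection. Dosing the producer culture may biotinylate only the cells to a detectable level, perhaps because the particles are too dilute, and downstream concentration offers no remedy.

Begin with cleared medium that has received no labelling reagents. After tenfold ultrafiltration and polymer precipitation, handle the unlysed pellet like a fragile monolayer. Incubate it for 30 minutes in 500 µM biotin-phenol, pulse for one minute with 1 mM H2O2, and quench. Transfer to stromal cells is unproven, so require a streptavidin signal well above a peroxide-free control.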